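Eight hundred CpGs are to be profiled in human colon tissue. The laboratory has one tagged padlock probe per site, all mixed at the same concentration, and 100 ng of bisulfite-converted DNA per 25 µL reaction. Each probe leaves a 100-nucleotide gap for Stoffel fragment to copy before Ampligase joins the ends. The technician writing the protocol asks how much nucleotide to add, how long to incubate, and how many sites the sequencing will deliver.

Begin with consumption. Each template is copied at most once, so the ceiling is genome copies × targets × gap length. Here that is 30,000 × 800 × 100 nucleotides, or 4 fmol. A 5 nM reaction contains 125 fmol, so depletion is not a concern.

Next consider what gets sequenced. If C, E and X count correct, empty and other products, the useful share is C/(C + E + X). The polymerase's Km predicts how quickly it extends, but cannot predict this ratio. In practice, raising dNTPs can lower it, for reasons that remain unproven.

The sensible starting point is thus 5–50 nM, with 16 hours near 50 °C to allow slow filling. Since other laboratories sometimes do well with more, measure the ratio by sequencing 5, 50 and 500 nM fills at 50 and 53 °C.

Finally, C is spread unevenly among probes, so a good ratio can hide missing sites. From the conditions with high ratios, select the one with the most targets at 20 reads, and anticipate roughly 400 usable sites.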